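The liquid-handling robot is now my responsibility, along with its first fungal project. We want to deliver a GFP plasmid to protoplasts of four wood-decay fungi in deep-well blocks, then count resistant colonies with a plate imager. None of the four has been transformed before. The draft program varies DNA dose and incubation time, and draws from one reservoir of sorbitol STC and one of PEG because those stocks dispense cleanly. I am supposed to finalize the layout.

Every well in this draft shares one sugar. If it is wrong for a species, I could get a whole block of zeros whatever the dose or timing, just as I would in tubes.

I will fix DNA and timing for now and give each fungus 27 wells. These will cover mannitol, sorbitol and sucrose at 200 g/L, crossed with 20%, 40% and 60% PEG4000, three times over. Each PEG stock must be made in its matching STC. Spare wells can take 1.10 M sucrose for an equimolar comparison. Within a species, I will use a single protoplast pool and the same agar.

It is tempting to leave out mannitol because crystals could block the tips, but that might discard the only condition that works. I will dissolve it warm, inspect it after cooling and pipette it by hand if necessary. Its advantage in Ilyonectria may not extend to these fungi, so each gets its own winner, chosen by verified transformants. Imaging unselected regrowth would be quicker, but could favour a sugar that barely transforms.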